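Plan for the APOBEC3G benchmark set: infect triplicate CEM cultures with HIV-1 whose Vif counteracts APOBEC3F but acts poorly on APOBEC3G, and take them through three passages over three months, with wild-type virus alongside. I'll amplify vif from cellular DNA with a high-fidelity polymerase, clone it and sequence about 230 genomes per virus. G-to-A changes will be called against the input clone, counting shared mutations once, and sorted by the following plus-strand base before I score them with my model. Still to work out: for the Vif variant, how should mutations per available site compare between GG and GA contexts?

If this benchmark proved misleading despite a clean wild-type control, the likeliest hidden step would be assigning the mutations to an enzyme. APOBEC3G prefers the minus-strand CC motif, read as GG-to-AG on the plus strand, whereas APOBEC3F prefers TC, read as GA-to-AA. CEM cells express both, and wild-type Vif suppresses both, so that control could not reveal a partial loss of APOBEC3F antagonism in the variant.

To erase the GG preference, however, APOBEC3F would have to contribute about as many edits as APOBEC3G. Here it is the weaker mutator and is still counteracted, while APOBEC3G largely escapes. Residual APOBEC3F should add only a small GA component. APOBEC3G itself also edits some GA sites, so finding them would not establish contamination.

A second possibility is that passage reshapes the spectrum. Editing TGG can create a stop codon, and heavily edited genomes fail to spread, so selection preferentially removes some GG changes. Cellular DNA nevertheless retains defective proviruses from recent infections, including edits never tested by selection. Counting shared mutations once limits inflation by successful lineages, although it also undercounts recurrent hotspots. These effects could narrow the contrast, but are unlikely to cancel a preference approaching an order of magnitude.

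Finally, the variant could regain activity against APOBEC3G over three months. That would mainly reduce the yield of mutations rather than switch their context, and since vif is the sequenced region, reversion or compensation within it would be visible.

Mutations per available site should therefore be much higher at GG than at GA for the variant, roughly five- to twentyfold as an estimate, with GC and GT lower still. Wild-type virus should show far fewer changes. With contexts and denominators taken from the input clone, the plan should give a benchmark dominated by APOBEC3G.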